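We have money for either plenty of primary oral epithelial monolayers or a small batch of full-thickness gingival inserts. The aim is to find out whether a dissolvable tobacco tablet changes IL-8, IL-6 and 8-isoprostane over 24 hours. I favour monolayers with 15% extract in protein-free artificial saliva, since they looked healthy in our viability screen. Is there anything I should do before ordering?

Let blank saliva responses decide the order. Healthy monolayers can release up to around 15 times more IL-8 in 5–20% protein-free saliva, enough to imitate or hide a tablet effect. I would favour inserts with saliva containing mucin and enzymes, as tissues appear to lack a consistent IL-8 rise.

1. Buy a few inserts first. Apply 20–100% blank saliva apically, alongside buffer-treated and air-exposed controls.
2. Read all three markers. Tissue IL-6 can decline, and undiluted complete saliva may nearly double 8-isoprostane.
3. If cost favours monolayers, pilot 1, 2.5, 5, 10 and 20% against medium. Assay samples neat, 1:5 and 1:25.
4. Divide blanks by their buffer or medium control. Use the highest percentage within limits predefined from control variation. If none fits, switch model or extract in medium.
5. Keep saliva equal at all tablet doses, and report extract over matched blank, absolute values and the vehicle ratio.

This advice has a narrow evidence base, and the inserts' sensitivity to products is unproven. Include a known inflammatory stimulus in your vehicle and try further donors.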